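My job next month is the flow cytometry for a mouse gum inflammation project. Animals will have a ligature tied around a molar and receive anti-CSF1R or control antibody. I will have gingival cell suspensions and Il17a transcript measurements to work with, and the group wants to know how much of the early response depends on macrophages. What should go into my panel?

I can't equate this antibody with macrophage removal. In Candida-infected mouse tongues, four days of it depletes Langerin⁺ dendritic cells without clearly reducing the Langerin⁻ macrophage-like total. Gingiva has Langerin⁺ cells too, so I need fresh counts of every subset for this tissue and schedule.

I'll separate live CD45⁺CD11c⁺MHCII⁺ cells using Langerin and CD11b. CD64 won't settle identity, given how high it is on Langerin⁺ cells in healthy tongue. Among Langerin⁻ cells, I'll count Ly6C⁻CCR2⁻ cells as my resident estimate and Ly6C⁺CCR2⁺ cells as recruits. Pooling them might let an influx cover up missing residents.

Beads will give me absolute numbers from a consistently dissected piece of gum. My reference must be ligated, isotype-treated mice, so that both sides have the same insult. I also want unligated mice with and without antibody, as recruits can switch their markers off.

If only residents fall, I'll pursue macrophages. If Langerin⁺ cells fall, alone or alongside residents, I'll request a Langerin-specific depletion before we name the cell behind any Il17a change.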